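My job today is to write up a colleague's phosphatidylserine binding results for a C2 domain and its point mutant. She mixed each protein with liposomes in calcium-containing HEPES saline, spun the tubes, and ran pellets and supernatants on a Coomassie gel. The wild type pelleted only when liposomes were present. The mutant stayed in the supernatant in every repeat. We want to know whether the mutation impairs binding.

A hasty write-up might dismiss this negative as a blocking artifact. That worry belongs to lipids spotted on a membrane, where blocking first can suppress binding and I would add protein and blocker together. These liposomes were in suspension and never met a blocker, so I can read the gel normally. I will calculate pellet divided by pellet plus supernatant for each protein, using equivalent loadings, and subtract the liposome-free value. I will report that the mutation impairs binding under these conditions, noting that its effect on folding remains unchecked.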